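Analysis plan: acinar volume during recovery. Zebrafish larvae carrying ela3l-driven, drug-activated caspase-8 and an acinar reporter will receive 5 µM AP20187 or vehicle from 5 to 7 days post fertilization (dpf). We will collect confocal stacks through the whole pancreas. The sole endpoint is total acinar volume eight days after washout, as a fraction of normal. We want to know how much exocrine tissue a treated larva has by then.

Most people would keep the 5–7 dpf schedule and simply compare treated and control volumes, and here that is the right choice.

That schedule causes trouble when an experiment needs virtually every acinar cell gone. It spares roughly a twentieth of the tissue, so regrowth from survivors cannot be told apart from regrowth from progenitors. Such work calls for treatment at 7–9 dpf, which leaves virtually none. Our only endpoint, however, is bulk volume eight days after washout. By then either schedule gives about a quarter of normal volume, so a two-day delay would gain us nothing.

The work will proceed as follows.

1. We will divide transgenic siblings at random between drug and vehicle, and keep density and feeding the same in both groups.
2. We will add 5 µM AP20187 or vehicle at 5 dpf and wash both groups into fresh medium at 7 dpf.
3. At 15 dpf we will image the entire pancreas of each larva, using identical acquisition settings.
4. We will segment the reporter signal by one rule for all stacks, with group identity hidden. We will exclude fluorescent debris, which can resemble living tissue.
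5. For each treated larva, we will calculate relative volume as its reporter volume divided by the mean reporter volume of the 15 dpf controls. The controls must match in age because the normal pancreas keeps growing.
6. We will report the individual ratios, their mean and a confidence interval, with the larva as the unit of analysis.

The result will be described as total acinar tissue present after eight days of recovery, a quantity that does not depend on knowing which cells made it. Treatment will go ahead at 5–7 dpf as scheduled.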